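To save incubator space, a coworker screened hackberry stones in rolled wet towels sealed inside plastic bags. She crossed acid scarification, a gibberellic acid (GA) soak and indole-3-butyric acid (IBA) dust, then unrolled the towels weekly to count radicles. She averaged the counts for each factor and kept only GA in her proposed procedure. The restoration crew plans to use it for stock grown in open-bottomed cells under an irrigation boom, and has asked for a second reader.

The procedure should wait for a test in the crew's cells. A bagged towel behaves like a closed dish, staying wet and keeping chemicals beside the seed. Under the boom, water passes through and the mix dries between cycles. GA alone may then do no better than no treatment, while a combination that looked harmful in towels may succeed. Possibly GA needs a scarified stone to enter before it washes away, and IBA dust encourages mold only when constantly wet. These explanations are unproven, and the reversal rests on one other species at one site.

She should keep the towel data for selecting doses, but tabulate every combination. If acid hurts without IBA and helps with it, her averages could show nothing at all.

The essential addition is a sowing with the crew's own mix and watering schedule. It needs untreated stones, each of the three treatments alone, acid with GA, and the complete combination, however badly that did in the bags. Around 70 stones per group will expose large differences.

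Acid goes first because it would break down the hormones. She should work out the exposure for hackberry itself, with proper acid protection, then neutralize, rinse and dry. The GA soak follows, with draining and drying afterward. IBA goes on at the end, where no soak can strip it off.

She should follow the cells for two months or more, since shoots surface much later than radicles appear in towels. The response is living seedlings out of stones sown, analyzed by binomial regression with treatment, setting and their interaction. If every group fails, she should check viability before blaming the treatments.

The crew should adopt whatever does best in the cells, which could still be a single step. If sowing cannot wait, they should favor any hackberry evidence from soil over the towel ranking and keep small comparison groups.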